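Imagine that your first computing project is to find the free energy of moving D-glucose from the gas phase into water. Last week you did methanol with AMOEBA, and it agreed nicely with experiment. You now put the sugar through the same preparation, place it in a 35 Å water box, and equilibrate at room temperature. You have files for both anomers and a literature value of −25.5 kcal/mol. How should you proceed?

Glucose has five hydroxyls, and you have prepared it like a molecule with one. That preparation usually multiplies each hydroxyl oxygen's quadrupole by 0.7. It works for methanol because it was fitted to small alcohols. On a sugar, it blunts the lone pairs and sacrifices about a kilocalorie per mole at every hydroxyl. You would land near −21, and longer sampling would not rescue you.

So open the parameter file beside the unscaled multipoles. If you find that factor, divide it out of every affected component. You want the oxygens at full strength, with no extra scaling on hydrogen.

Now calculate three switching-off free energies: electrostatics in vacuum, electrostatics in water, and van der Waals in water. Subtract the second and third from the first. Run everything three times, and average with 36 percent alpha and 64 percent beta. You should be near −26.

Treat that agreement cautiously, because glucose's tiny vapor pressure makes the literature value uncertain. Look also for roughly eleven hydrogen bonds to water. And remember the price: at syrup concentrations, diffusion becomes around fivefold too slow, about twice as bad as with scaling.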